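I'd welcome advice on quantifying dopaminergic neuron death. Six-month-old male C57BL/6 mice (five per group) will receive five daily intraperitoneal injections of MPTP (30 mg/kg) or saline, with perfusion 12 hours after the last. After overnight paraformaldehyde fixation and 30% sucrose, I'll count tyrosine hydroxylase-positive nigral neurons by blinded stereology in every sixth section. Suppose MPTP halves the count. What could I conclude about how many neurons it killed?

Let's put rough numbers up. If we start with 10,000 tyrosine hydroxylase (TH)-positive neurons and count 5,000 after MPTP, each missing neuron has either died or dropped below our staining threshold.

Now we compare clocks. MPTP suppresses TH expression in injured neurons, and the protein turns over in roughly days, so five days of dosing gives living cells time to fade. Death in this regimen unfolds over days to weeks, as does recovery of TH. At 12 hours, we are sampling while suppression is strong and death is unfinished.

Could that matter enough? If 2,000 died and 3,000 merely faded, we would report 50% killing for a true 20%. An error that large is plausible here. Meanwhile, some cells we count may die later, so we don't even have a ceiling on eventual loss.

We can conclude that MPTP halved the detectable TH-positive neurons, but not how many it killed. Death by that time is probably well below half. To measure it, we should count Nissl-stained neurons stereologically, both TH-positive and TH-negative, and add a cohort at about 21 days. Preserved totals with more TH-negative neurons would indicate marker loss, while a lasting, matching fall in absolute numbers would indicate death.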